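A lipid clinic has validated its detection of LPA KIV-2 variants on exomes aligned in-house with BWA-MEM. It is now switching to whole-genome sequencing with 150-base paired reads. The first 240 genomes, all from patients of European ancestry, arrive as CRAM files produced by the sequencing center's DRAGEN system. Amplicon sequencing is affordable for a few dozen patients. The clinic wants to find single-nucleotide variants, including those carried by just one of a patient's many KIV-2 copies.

**Question 1. Can the clinic extract KIV-2 reads from these files, given that the reads will be realigned to one repeat unit anyway?**

Not safely. The genome alignment decides which reads land in KIV-2 and which land in its nearly identical neighbors. Realignment cannot retrieve reads left elsewhere, and wrongly included reads appear as low-fraction variants. Even supposedly equivalent alignment pipelines can differ by something like twenty points of F1.

The clinic should obtain raw reads, or group each entire file by read name and convert it to paired FASTQ. It should then remap everything to the whole genome with its validated aligner, version, options, and reference. Evidence on which of these matters most is thin, so all four should match. Remapping can be skipped only if a subset processed both ways gives matching calls.

**Question 2. How are variants called after remapping?**

Extract within strict KIV-2 boundaries, keeping multimapping reads. To choose each patient's region, count LPA reads containing a short motif spanning the T allele at position 86 of KIV-3 exon 1. Set the threshold at the mean plus two standard deviations in known KIV-2B noncarriers sequenced comparably, which here means genomes. Above it, extract the whole repeat. Otherwise, omit the first-exon region of the KIV-2B unit, the third copy in transcription direction, because it attracts foreign reads in noncarriers. This marker is imperfect and established only in Europeans. Realign to one unit and call fractions down to about 1%. The calls will not identify which copy carries a variant.

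**Question 3. Does the exome validation cover the results?**

The clinic should not assume so. It should compare a subset with repeat-specific amplicons, calculating F1 = 2TP/(2TP + FP + FN) from true positives, false positives, and false negatives, separately by subtype and data source. KIV-2B variants at exon 1 positions 14, 41, and 86 should have similar fractions. Finding them in nearly everyone suggests misassigned reads.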